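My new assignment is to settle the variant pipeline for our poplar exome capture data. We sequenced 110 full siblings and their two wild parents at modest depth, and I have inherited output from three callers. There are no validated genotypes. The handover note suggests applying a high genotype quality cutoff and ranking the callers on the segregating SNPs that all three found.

These files arise from sampling a few reads at a huge number of positions, most of them identical throughout the family. Occasionally a misread base gets called as a heterozygote, sometimes confidently, and an invariant position becomes a SNP. Capture allows this just as restriction-based sequencing does. The suggested ranking would omit those positions, so I need everything each caller reports.

After removing poor or unrelated samples, repeats and fixed alternative sites, I will require about 80% of trees called after quality filtering. For n called trees, Ho is heterozygotes/n and MAF is minor allele copies/(2n).

My key count is minor-allele calls at sites with Ho below 0.2, which I will treat as monomorphic. At mappable sites, with Ho of 0.2–0.8, I will count minor-allele homozygotes and inconsistent parents when MAF ≤0.37, and homozygous parents otherwise. Above 0.8, I will count homozygous offspring and heterozygous parents.

I cannot assume which caller overcalls here. I will sweep the cutoffs and compare monomorphic and mappable errors separately at equal numbers of mappable calls.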